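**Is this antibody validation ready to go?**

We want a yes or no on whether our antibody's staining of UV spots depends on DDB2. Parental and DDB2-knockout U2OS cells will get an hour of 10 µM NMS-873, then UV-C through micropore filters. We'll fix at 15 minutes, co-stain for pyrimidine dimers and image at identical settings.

**Best answer**

Patchy irradiation could make a coverslip falsely blank, but your dimer stain shows where the damage is.

Blocking protein removal ahead of a stimulus does have a catch. Inhibiting p97 or the proteasome can blunt the subsequent burst of ubiquitylation, probably because little ubiquitin remains free. Not every lab sees this, so anyone measuring the modification should check it against vehicle.

Your DDB2 may well carry less ubiquitin, but that could only mislead you if you read brightness as modification. DDB2 still accumulates at lesions under p97 inhibition, and the knockout still has none. Spots confined to parental cells therefore answer your question either way. Run it as planned.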